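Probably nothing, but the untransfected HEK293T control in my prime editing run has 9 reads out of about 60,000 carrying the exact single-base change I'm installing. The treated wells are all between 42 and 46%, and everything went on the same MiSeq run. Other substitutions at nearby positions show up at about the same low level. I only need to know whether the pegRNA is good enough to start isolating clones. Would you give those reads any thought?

No, go ahead and isolate clones. Nine reads in 60,000 is 0.015%, and since nearby substitutions appear at the same level, that is ordinary PCR and sequencing error. A little index misassignment from the treated wells could contribute, but neither affects your 42 to 46%.

Check the treated reads for indels and scaffold insertions if you haven't already, then sort single cells or dilute to about 0.5 cells per well in two or three 96-well plates. Genotyping 30 to 50 clones should be a good start. HEK293T often carries three or more copies of a locus, so expect many partly edited clones and confirm your keepers by amplicon sequencing. Freeze some of the pool, and keep a couple of unedited clones as controls.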